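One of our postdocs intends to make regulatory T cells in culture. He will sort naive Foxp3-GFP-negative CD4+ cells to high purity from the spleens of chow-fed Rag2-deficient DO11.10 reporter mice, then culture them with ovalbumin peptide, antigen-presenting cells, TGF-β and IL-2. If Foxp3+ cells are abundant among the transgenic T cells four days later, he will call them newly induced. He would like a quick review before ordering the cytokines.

Sort the naive GFP-negative cells as planned, since that step secures the interpretation. Trouble arises when gut Tregs in intact mice of this strain are all credited to fed antigen, because untreated animals can already have a higher intestinal Foxp3+ percentage than wild types. Reports differ among labs, so that kind of work needs a check of the local colony. His sort excludes existing Tregs before culture begins. He should run the cultures, measure Foxp3 among live transgenic CD4+ cells, and report the abundant positives as newly induced.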